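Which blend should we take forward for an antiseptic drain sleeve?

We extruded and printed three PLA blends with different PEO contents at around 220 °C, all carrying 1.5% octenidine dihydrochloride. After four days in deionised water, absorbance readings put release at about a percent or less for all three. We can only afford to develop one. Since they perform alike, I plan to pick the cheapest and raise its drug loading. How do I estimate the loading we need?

Hold off on both decisions, because those readings may mostly reflect the water. At your processing temperature, octenidine can become sparingly soluble while remaining antimicrobial. A blend able to give up nearly its whole load can then look identical to one that traps most of it.

Put some powder through your extrusion and printing temperatures and times, then determine its solubility at 37 °C in 2 wt% Tween 20. Retest the blends in that medium, shaking each specimen in 20 mL, or more if 3 × drug load / heated-drug solubility demands it. Read at 280 nm using Tween standards and drug-free prints as blanks, and extract the spent pieces.

If a blend releases well now, the medium was holding it back. If release stays low and you recover the drug from the piece, the polymer is retaining it. Use that distinction to shortlist, then judge loading from release in simulated wound fluid and antibacterial testing, since surfactant probably exaggerates delivery to tissue. The supporting evidence is limited, so check heated against unheated powder in water too.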